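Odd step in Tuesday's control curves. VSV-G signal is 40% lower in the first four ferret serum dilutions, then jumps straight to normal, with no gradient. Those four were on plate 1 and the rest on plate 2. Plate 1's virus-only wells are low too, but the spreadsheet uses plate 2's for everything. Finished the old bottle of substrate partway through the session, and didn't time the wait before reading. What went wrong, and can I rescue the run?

The step is almost certainly a normalization error, and you can probably rescue the run. Plate 1 read lower overall, including its virus-only wells, so dividing by plate 2's controls made it look inhibited. Real serum inhibition would fade with dilution.

The likeliest reason for the dimmer plate is that it got the old substrate, followed by a different wait before reading or colder reagent. Those should scale the whole plate about equally, so you needn't know which it was to fix the analysis.

1. Go back to raw RLU and subtract each plate's own background. Divide each well by the background-subtracted virus-only mean from the same plate, and do likewise for the target virus.
2. Check that plate 1 still meets your usual limits for signal over background and replicate variation.
3. Replot the control. If the first four dilutions now sit near 100% and the step disappears, keep the run and record the correction. Refit the target curves too, since the error could have inflated their titers.
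4. If a step remains, look at the raw values in dispensing order for a bottle change or drift within a plate. Repeat affected samples that have no controls read under the same conditions, particularly if their 50% point falls near the join, rather than applying a guessed correction.

Next time, pool enough substrate for the session, bring it to room temperature, and time the same wait for each plate according to the kit instructions. Keep each serum's whole series on one plate where possible. It's also worth fixing the spreadsheet template now and checking earlier runs that used it, because smaller plate differences could have passed unnoticed.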